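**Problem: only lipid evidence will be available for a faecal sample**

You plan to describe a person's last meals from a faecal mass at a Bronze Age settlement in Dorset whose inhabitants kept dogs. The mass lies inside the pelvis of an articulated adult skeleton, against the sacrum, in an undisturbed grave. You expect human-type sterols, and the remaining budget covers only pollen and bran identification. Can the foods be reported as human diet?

**Solution:** Yes. Host DNA is needed for loose coprolites at prehistoric British settlements, where specimens with human lipids can contain abundant dog DNA and may have come from dogs. Your material is securely positioned within an undisturbed human burial, so the skeleton establishes whose gut it occupied. Dogs living nearby do not alter that, and the attribution does not depend on the sterols. Record the sample's position against the bones, identify the pollen and bran as planned, and report them as this individual's gut contents.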